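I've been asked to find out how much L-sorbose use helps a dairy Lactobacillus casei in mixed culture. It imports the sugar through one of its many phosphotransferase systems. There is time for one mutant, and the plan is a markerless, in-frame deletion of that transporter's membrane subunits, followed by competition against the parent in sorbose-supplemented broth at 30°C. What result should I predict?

Most people would ask about polarity on downstream genes, but an in-frame deletion with no cassette makes that unlikely.

I'm more bothered that I remove one means to an end and observe only the end. Any second means would conceal what the first normally does. I remember that gently opened, non-replicating HIV particles keep making DNA without their usual shell stabiliser, possibly because leftover membrane supports the shell instead.

Here the spare support would be another sugar transporter supplying the untouched enzymes. I could get nearly a tie and wrongly call sorbose worthless. For this organism that's only a suspicion, but E. coli without its sorAM transporter genes can still grow on sorbose, probably via other phosphotransferase systems, whereas losing the reductase gene sorE stops it.

I'll propose deleting our sorbose-1-phosphate reductase instead, after searching the genome for substitutes. Washed mutant cells should then fail to grow over 72 hours with sorbose as the only sugar, judged against parent and no-sugar controls. An enzyme block can make the sugar inhibitory, so I'll also compare broth curves with and without it. If the mutant suffers, I'll titrate for a dose that helps the parent and spares the mutant.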